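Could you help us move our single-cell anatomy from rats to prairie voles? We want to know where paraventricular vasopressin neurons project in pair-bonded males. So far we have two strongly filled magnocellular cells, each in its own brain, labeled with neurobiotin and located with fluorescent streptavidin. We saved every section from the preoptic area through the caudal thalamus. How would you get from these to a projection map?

Leave the number of axons open. In rats, these neurons can send several axon-like processes from the soma and proximal dendrites, so picking one axon and calling the remainder dendrites could erase the projections you want. That evidence is slim, lacks confirmed initial segments and may not apply to voles. This plan lets you check.

1. Complete your fluorescence images, covering vasopressin and vesicular glutamate transporter 2 (vGluT2) in candidate axons. As streptavidin has occupied the tracer, incubate those sections overnight in 1:100 biotinylated peroxidase alone. Follow with an hour in complete avidin-biotin complex and develop with diaminobenzidine. Uniform handling helps sections match.

2. Spend most of your effort on an inventory at 100×. Number every outgrowth of the soma and proximal dendrites, checking neighboring sections and shared origins. Withhold names until you reach each ending.

3. Sort by whole course. In rats, one or two beaded main axons sweep laterally past the fornix and turn toward the median eminence. Their branches are collaterals, however near the soma. Other independent processes qualify as axon-like through vGluT2, long travel without tapering, or profuse branching into fine beaded strands. Beads alone do not qualify, so give short beaded dendritic sprigs a separate color and no class.

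4. Work outward through every second section until label runs out, then fill in. Be prepared to cover well over a millimeter. Include the preoptic area, amygdala, lateral habenula and the route down beside the third ventricle toward the suprachiasmatic nucleus.

5. Where a fiber fades at the stria medullaris, fornix or internal capsule, examine the tract and its destinations for renewed label. Map the gap as an inferred connection.

6. Reject dots of endogenous biotin, and require continuous tubes. Photograph each origin through focus, since a contacting cell's process can fill while its soma stays blank.

7. Give origins and branch points for each class, both including and excluding ambiguous processes. Axons fill incompletely, so these are lower bounds.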